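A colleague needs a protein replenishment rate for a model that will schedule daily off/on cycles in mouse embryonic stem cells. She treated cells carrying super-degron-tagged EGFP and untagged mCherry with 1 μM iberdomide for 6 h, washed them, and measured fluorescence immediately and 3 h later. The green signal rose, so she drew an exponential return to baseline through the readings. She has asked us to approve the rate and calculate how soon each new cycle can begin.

Dosing heavily, washing and fitting a rising curve is the usual approach, but it assumes that recovery continues once it starts. After 0.1–1 μM iberdomide, the reporter rises at 3 h and declines again by 6 h. Her fit would therefore predict abundant protein at times when it is dropping, and the cycle schedule would inherit that error.

She needs new data at a lower dose. Washing again at 2 h is unlikely to rescue the present protocol, and more intensive washing is untested. By contrast, 10 nM clears the reporter almost as rapidly, even with wild-type mouse cereblon, and permits a return to around 70% within 3 h that persists at 24 h.

She should expose cells for about 6 h to 10 nM, with 1, 3 and 30 nM alongside, then rinse every dose into drug-free medium. Identically washed vehicle wells and continuously treated wells provide the controls. Samples are needed before treatment and at 0, 3, 6 and 24 h after washout. Because she wants a rate, she should also sample earlier, for example at 0.5, 1 and 2 h.

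For each sample, she should take geometric means in the mCherry-positive population, compute (EGFP − background)/mCherry and divide by the vehicle ratio. The working dose is the lowest that depletes sufficiently while its 6 h and 24 h readings remain near or above its 3 h reading. Any relapse calls for less drug first.

Only then should she fit a rate, leaving the plateau free because full restoration is unlikely. She should not substitute the day-long half-life of untagged EGFP, which would underestimate early recovery severalfold. The interval between doses can be based on when the measured curve reaches the level she needs. These expectations apply to a single pulse, so she should check a second cycle directly.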